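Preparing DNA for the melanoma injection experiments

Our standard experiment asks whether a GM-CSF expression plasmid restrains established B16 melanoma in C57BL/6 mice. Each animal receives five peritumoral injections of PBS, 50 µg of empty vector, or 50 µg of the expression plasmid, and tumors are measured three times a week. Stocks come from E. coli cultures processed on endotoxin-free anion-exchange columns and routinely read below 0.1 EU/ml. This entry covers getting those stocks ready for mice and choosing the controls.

Plasmid that passes an endotoxin test can still slow tumors without any transgene. Triton X-114 extraction largely removes this activity while leaving the sequence intact, which points to a bacterial contaminant the test misses. Repurify before invoking CpG motifs, treating every construct identically with endotoxin-free reagents.

1. Equilibrate the detergent. Mix Triton X-114 with ten volumes of TE, pH 8.0, and leave it for six hours at 4°C, then overnight at 37°C. Keep the bottom layer without the cloudy interface. Complete three rounds and store at 4°C.
2. Bring the DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. This also supplies the salt for precipitation.
3. Add 0.03 volumes of detergent, vortex, and ice for 15 minutes. Cold lets it mix throughout the sample.
4. Separate the phases at 37°C for ten minutes, then spin for two minutes at 400 × g. Use a room-temperature centrifuge, because chilling remixes them.
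5. Move the top phase, which holds the DNA, to a clean tube. Perform steps 3 to 5 three times altogether to reduce carryover.
6. Recover the DNA with 0.7 volumes of room-temperature isopropanol, pellet it, and wash with cold 70% ethanol. Allow one to two days in TE at 4°C to redissolve, then dilute in PBS.
7. Pilot PBS against extracted and unextracted empty vector from one batch, matching dose and supercoiled fraction. Mice are needed because both preparations may test negative. Compare growth curves, as survival can hide the delay.
8. Attribute a delay that vanishes to contamination, and investigate DNA sensing if it stays. Keep extracted empty vector as the main comparator, since clean DNA can be mildly stimulatory.
9. If using polyethylenimine, include complexed empty vector, because extraction does not remove carrier effects.

The contaminant is unidentified and the evidence is thin, so let the pilot show how much this matters for our stocks.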